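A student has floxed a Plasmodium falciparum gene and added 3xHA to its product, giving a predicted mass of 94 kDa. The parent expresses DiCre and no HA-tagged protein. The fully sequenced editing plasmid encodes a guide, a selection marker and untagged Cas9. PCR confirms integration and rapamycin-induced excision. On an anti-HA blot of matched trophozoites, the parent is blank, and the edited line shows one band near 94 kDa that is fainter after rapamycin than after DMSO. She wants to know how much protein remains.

**1. What would a hasty dismissal of the remaining band get wrong?**

It would turn partial depletion into complete loss. There are lines in which such a band deserves suspicion. Many pDC2-type plasmids encode 3xHA-tagged Cas9, which can stay expressed after brief drug selection and give anti-HA bands near 168 kDa and 95 kDa, the latter presumably a fragment. The parent lacks both, so those lines need a control expressing the same Cas9 without the tagged target, along with evidence of the band's identity.

This student's Cas9 is untagged, however. Even if it persists and breaks down, it has no HA epitope for the antibody to bind.

**2. Are her controls sufficient to identify the band?**

Yes. The target is the only HA-tagged protein in the edited line, so the parent is the appropriate negative control. Its blank lane argues against the antibody recognising a native parasite protein. The band also has the predicted size and weakens after confirmed excision. She can assign it to the target without adding a Cas9 control or an anti-Cas9 blot.

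**3. How should she measure what remains?**

She should use ordinary densitometry:

1. Choose an unsaturated exposure within the linear range of detection.
2. Measure the band in the DMSO and rapamycin lanes with equal-sized boxes, and subtract local background.
3. Divide each value by that lane's loading control or total protein signal.
4. Calculate the percentage remaining as 100 × normalised rapamycin signal ÷ normalised DMSO signal.
5. Repeat with independently treated, stage-matched cultures, and report the spread and the time since treatment.

All of the residual band counts as target. It could be protein made before excision or protein from parasites that escaped excision. A later harvest and a PCR for the unexcised locus would help distinguish these explanations.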